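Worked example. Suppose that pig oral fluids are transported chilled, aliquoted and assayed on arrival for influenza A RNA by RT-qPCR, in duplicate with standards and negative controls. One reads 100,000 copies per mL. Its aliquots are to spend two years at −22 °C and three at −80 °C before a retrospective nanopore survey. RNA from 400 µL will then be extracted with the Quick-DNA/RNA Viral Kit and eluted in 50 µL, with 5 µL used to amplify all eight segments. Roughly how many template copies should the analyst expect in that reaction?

Let's start with the bookkeeping. At 100,000 copies per mL, 400 µL holds 40,000 copies, and we amplify a tenth of the eluate, giving 4,000. Incomplete extraction might halve that, although the original assay may already include a similar loss. This calculation assumes that the RNA survives storage and that every copy counted is a usable template.

Those assumptions work reasonably well for cultured virus or fresh swabs kept at −80 °C, where RNA sits inside intact particles in a fairly clean medium. Oral fluid contains salivary and bacterial nucleases, proteases, feed and faecal material, and we have added no stabiliser. At −22 °C, enzymes and salts can concentrate in residual unfrozen liquid while ice and pH shifts damage viral envelopes. Reactions are slow there, but we are allowing two years. The later spell at −80 °C only preserves what remains.

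We also measured something different from what we now need. Diagnostic RT-qPCR counts a stretch of around 100 bases, whereas whole-segment amplification needs about 900 to 2,300 unbroken bases with both ends present. Suppose, for illustration, that there is one break per 500 bases. About 80% of qPCR targets survive, but only 17% of the shortest segment and 1% of the longest do. Modest damage is therefore enough to change our answer, and some will predate freezing.

So 4,000 copies per segment is a nominal ceiling, and we should expect far fewer usable templates. A rough planning figure is tens to a few hundred, possibly almost none for the polymerase segments, making partial genomes or failure likely. The exact loss needs measuring by repeating the qPCR on a stored aliquot and trying a long amplicon. If we still can, we should store at −80 °C from the outset or extract on arrival. Otherwise, short tiled amplicons offer better prospects.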